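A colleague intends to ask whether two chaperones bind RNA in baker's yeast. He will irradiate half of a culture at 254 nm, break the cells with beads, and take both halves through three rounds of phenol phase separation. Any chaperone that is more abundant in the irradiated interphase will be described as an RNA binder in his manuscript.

Interphase bands can come from both RNA-linked and free protein. In HeLa cells, protein lacking detectable RNA also climbs with UV, despite repeated extraction. Whether yeast behaves likewise is unsettled, so he should check.

He should precipitate slowly with lithium chloride, deplete DNA, reprecipitate, and blot equal portions incubated with and without RNase. Input, unirradiated material and a known yeast binder provide controls. A chaperone qualifies if digestion clearly increases its normal-mass band only after irradiation. Otherwise, he should describe it as unproven and test it by another in-cell method.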